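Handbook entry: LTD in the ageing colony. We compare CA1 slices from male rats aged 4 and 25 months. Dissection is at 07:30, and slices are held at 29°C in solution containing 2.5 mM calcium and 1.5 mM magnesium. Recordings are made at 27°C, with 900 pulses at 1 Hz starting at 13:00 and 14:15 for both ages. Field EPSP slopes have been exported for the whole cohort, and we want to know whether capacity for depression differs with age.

Use the ordinary comparison between groups.

1. Read the dissection and train times. LTD at 1 Hz takes hours after slicing to become fully expressible, and longer in aged tissue, so trains at three to five hours can show a deficit that later fades. Ours fall at 5.5 and 6.75 hours, within the five to seven hours suited to these conditions. The schedule needs no change.
2. Calculate percentage LTD as 100 × (1 − slope 30–40 minutes after the train / baseline slope). Normalizing allows for differences in starting response size.
3. Plot every slice by age and run. Similar values in the two runs support a plateau, and this routine look requires no new recordings.
4. Compare ages with slices nested within rats, because slices from one animal are not independent.
5. Report the difference, its confidence interval and the train times. Read it as a comparison of capacity in well-rested slices, since the interval that best represents the living brain is unknown.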